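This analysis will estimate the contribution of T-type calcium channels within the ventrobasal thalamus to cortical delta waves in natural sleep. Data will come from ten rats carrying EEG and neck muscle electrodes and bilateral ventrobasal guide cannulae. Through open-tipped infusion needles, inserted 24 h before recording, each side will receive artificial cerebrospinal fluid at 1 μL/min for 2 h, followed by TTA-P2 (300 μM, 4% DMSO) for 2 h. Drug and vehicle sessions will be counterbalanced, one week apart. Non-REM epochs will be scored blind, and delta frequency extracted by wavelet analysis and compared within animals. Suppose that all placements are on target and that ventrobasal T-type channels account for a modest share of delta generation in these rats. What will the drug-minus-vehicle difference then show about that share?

A flow of 1 μL/min suits a microdialysis probe, where fluid returns through an outlet, but an open needle deposits it all in the brain. Each side will receive 120 μL of artificial cerebrospinal fluid and then 120 μL of drug, whereas the ventrobasal complex occupies only a few microlitres. This will distend and injure the target and drive solution through the surrounding thalamus, up the needle tracks and into the ventricles. Because 300 μM is roughly a thousand times or more the blocking concentration, even heavily diluted drug will act in other thalamic nuclei and possibly cortex.

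Vehicle sessions share the volume injury but not this widespread block, and correct placement cannot confine it. The difference will therefore reflect broad T-type blockade in a damaged brain. It will probably overstate the modest ventrobasal share and cannot be used to estimate it. Before recording, we should switch to reverse microdialysis, or inject roughly 0.2 μL per side, and check confinement with a tracer and off-target control sites.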